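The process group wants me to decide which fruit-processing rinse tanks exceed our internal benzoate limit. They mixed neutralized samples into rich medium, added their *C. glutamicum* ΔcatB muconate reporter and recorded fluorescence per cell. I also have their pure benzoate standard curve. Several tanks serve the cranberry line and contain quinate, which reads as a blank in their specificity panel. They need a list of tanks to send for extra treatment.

Quinate shares those wells with benzoate, and that worries me. Though silent alone and unable to become muconate, it amplifies this strain's benzoate response through QsuB, even around 0.1 mM. Pure standards could make acceptable tanks fail.

I will measure replicate blanks, benzoate, quinate and both at sample-like, unsaturated concentrations, then compute (both − quinate)/(benzoate − blank). If that reliably exceeds 1, I will use quinate-matched standards or a retested, recalibrated ΔqsuB reporter. The effect's size in rinse water is unknown, so I will check flagged tanks by HPLC.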